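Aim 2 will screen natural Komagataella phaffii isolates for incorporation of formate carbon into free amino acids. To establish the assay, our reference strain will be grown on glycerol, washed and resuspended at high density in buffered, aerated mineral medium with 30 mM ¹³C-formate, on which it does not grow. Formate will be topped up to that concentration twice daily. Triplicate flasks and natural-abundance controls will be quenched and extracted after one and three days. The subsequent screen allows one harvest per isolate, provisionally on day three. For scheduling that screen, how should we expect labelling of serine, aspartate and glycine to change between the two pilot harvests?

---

Should label simply build up with time? In a growing culture it would, as new material replaces old. These cells do not grow. Their free amino acids are small pools beside a large store of unlabelled protein. Enrichment will mostly reflect the recent balance between synthesis and release from that store.

How does label get in? Formate can enter the folate pool and label serine through exchange with glycine. Glycine can gain label if the cleavage system runs backward. Aspartate can gain it when formate is oxidized and pyruvate carboxylase refixes the CO₂. So labelled aspartate alone would not prove direct formate assimilation. None of these routes needs growth, and a day should be enough for them to show.

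What changes by day three? Could formate run out? The additions prevent prolonged depletion, although a dense culture may exhaust it between feeds. Buffering and aeration reduce my concern about pH and oxygen. The controls handle natural isotope abundance. But none of this relieves carbon starvation. Formate supplies reducing power while the reserves that provide carbon skeletons dwindle. I expect biosynthesis to slow, while autophagy and protein breakdown keep releasing unlabelled amino acids.

Could recycled protein become labelled enough to offset that? I doubt it, since so little new carbon is being fixed. Glycine might lag and keep creeping upward, but it faces the same dilution. A capable isolate could thus look negative at a late harvest just because it digests more of itself.

I expect labelling of all three to be present on day one and to stall or, more likely, fall by day three. Serine should be the clearest signal. I am moderately confident of this trend, and least sure for glycine. I would schedule the screen for day one, at a fixed interval after a formate addition, and move it later only if the pilot shows a clear gain.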